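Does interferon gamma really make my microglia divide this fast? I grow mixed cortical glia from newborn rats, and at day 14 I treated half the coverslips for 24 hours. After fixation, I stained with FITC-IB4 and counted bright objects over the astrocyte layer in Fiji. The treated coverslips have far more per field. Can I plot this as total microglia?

**Best answer:** Not yet. In these cultures, IB4 can light up round, activated microglia while ramified ones fade into the astrocyte background. Your controls are probably undercounted, so rounding alone could resemble division. Lowering the threshold just admits background too.

Stain both groups for Iba1 or CD11b and count every nucleus within a positive cell body. Keep IB4 for the round subset. The evidence for missed cells is only qualitative, so check a double-stained control: score the lectin first, then reveal the antibody and see what you overlooked.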